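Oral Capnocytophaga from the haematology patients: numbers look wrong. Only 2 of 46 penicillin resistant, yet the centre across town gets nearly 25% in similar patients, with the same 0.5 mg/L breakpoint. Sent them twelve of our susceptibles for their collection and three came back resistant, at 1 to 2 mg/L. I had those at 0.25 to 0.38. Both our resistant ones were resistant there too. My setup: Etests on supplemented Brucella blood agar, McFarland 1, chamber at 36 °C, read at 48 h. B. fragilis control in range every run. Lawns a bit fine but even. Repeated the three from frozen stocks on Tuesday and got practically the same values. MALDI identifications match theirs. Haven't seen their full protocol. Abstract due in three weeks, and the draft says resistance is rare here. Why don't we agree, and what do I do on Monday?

My best bet is that your Etests are missing resistance. In anaerobically grown Capnocytophaga, strips tend to give lower penicillin MICs than reference agar dilution, even when run correctly. The size and cause of the bias are uncertain, and neither repeats nor an easily grown B. fragilis control would reveal it. Three of twelve changing category is about enough to explain the whole gap, so I would not blame different patients.

On Monday, ask whether they use agar dilution, and get their protocol, control results and MICs for all twelve. A general upward shift suggests a method bias, while a jump in only three points towards beta-lactamase expression.

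Check that your chamber gas contains the 5 to 10% CO2 this genus needs, and whether they use a richer medium or heavier inoculum, since sparse growth can hide resistance. If they also use strips, they could be reading high from gliding haze or deteriorated stock. In that case, test the three discrepant isolates, your two resistant ones and three agreed susceptibles under both laboratories' conditions, including blood or chocolate agar in CO2, and photograph the lawns.

Subculture all 46 and run nitrocefin, which is cheap and gives you a beta-lactamase prevalence for the abstract. A positive means penicillin resistance whatever the strip says, but a negative cannot exclude it.

Arrange agar dilution now, in house or across town, for all 46, because the missed resistance will be among your 44 susceptibles. Use doubling dilutions spanning 0.5 mg/L in Brucella agar with 5% sheep blood, haemin and vitamin K. Spot about 100,000 CFU, include reference strains and read after 48 hours anaerobically, extending only if drug-free controls grow poorly. Add cfxA PCR for unresolved isolates.

Take "resistance is rare" out of the draft and report the agar dilution rate. If you can only retest a random sample of susceptibles, estimate it as p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the fraction of that sample proving resistant. If your twelve were random and tested by agar dilution, that gives about 28%, with wide uncertainty.

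If confirmation misses the deadline, write: "By gradient strip, 2 of 46 isolates were resistant (4%, 95% CI 1 to 15%). Strips can miss penicillin resistance, and 3 of 12 susceptible isolates tested resistant elsewhere, so the true frequency may be substantially higher."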